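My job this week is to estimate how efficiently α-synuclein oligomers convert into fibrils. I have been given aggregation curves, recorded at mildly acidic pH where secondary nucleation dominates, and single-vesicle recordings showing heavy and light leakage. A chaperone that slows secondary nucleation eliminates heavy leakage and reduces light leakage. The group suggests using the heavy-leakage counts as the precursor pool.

Everything depends on choosing the right pool. The chaperone could erase heavy leakage by neutralising those oligomers, whatever their source. If they are primary while most fibrils arise secondarily, they probably contribute little, and my conversion rate would describe the wrong species.

I will first check whether the loss exceeds what the slowed kinetics predict, comparing reactions at their own half-times. Then I will count heavy and light events separately from early lag to plateau. A substantial rise ahead of fibril mass suggests primary origin. The secondary pool should instead rise with fibrils, dominate when 2% seeds remove the lag, and shrink under a chemically unrelated secondary-nucleation inhibitor. Adding the chaperone to preformed material will show whether it silences existing oligomers.

This reasoning rests on Aβ42, so I cannot assume which α-synuclein population will pass. I will model conversion only once the tests agree, even if they select the less sensitive pool. Any rate will be an apparent one, since leakage misses inactive oligomers.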